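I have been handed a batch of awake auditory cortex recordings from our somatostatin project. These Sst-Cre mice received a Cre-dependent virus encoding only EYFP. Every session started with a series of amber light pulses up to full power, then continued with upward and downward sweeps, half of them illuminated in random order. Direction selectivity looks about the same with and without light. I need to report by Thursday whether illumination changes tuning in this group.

A hasty verdict that the full-power pulses spoiled these recordings would throw away useful data. I would worry about that sequence if the light were strongly silencing interneurons. Losing that much inhibition can erase sensory responses and leave cortex persistently bursty, compromising lit and unlit trials together. The evidence is unquantified and varies between labs, so anyone using an inhibitory opsin should start dim and check light-off activity before and after exposure.

These mice, however, express only EYFP. They have no opsin, so the pulses did not optogenetically silence anything. I have no reason to repeat the experiment with a search for the lowest effective intensity.

I will do the ordinary paired analysis. For each unit, I will subtract each condition's own prestimulus baseline, set negative responses to zero, and calculate |U − D|/(U + D) from the upward and downward responses. Then I will estimate the on-minus-off difference, accounting for units sharing a mouse. If its confidence interval is narrow and near zero, I will report that illumination alone has no appreciable effect on selectivity.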